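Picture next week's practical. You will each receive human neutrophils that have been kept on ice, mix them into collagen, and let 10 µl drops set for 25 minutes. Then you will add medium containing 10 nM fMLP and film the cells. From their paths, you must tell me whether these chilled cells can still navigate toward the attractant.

You will be tempted to subtract a drop with fMLP everywhere. But neutrophils wander slightly outward in that drop, and you could subtract away faint navigation. Are they following a gradient made by adsorption, or drifting without one? That question is still open.

So let that drop tell you about speed, and note its drift separately. For direction, consult a drop without fMLP and one with fMLP only inside, where you expect inward movement, though subtly with this attractant. When your controls disagree, say "chemotaxis" only for consistent inward movement. Otherwise, say "unresolved."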